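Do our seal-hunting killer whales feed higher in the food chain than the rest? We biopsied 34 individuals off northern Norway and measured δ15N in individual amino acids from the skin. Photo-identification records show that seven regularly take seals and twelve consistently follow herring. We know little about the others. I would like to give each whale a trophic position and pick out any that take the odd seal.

**Best answer:** Start with your nineteen documented whales. Work out their expected positions as one plus the diet-weighted mean position of their prey, then see whether **TP = 1 + (Pro − Phe − 3.1)/4.5** comes close. This proline–phenylalanine equation gives believable values in Norwegian killer whale skin. The conventional glutamic acid version lands roughly two levels low because it assumes too much enrichment per step.

Do run that check, and set the estimates aside if they miss badly. Other labs' data agree only in part, and the equation can put species in the wrong order. Absolute uncertainty is around 1.5 levels, but much of it is common to your animals, so keep comparisons to skin from this population.

The odd seal meal may not show in TP, and threonine will not reliably reveal it either. Instead, cluster the untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values using Euclidean distance and complete linkage. See which documented whales your unknowns join, and treat those assignments as provisional evidence about the last few months.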